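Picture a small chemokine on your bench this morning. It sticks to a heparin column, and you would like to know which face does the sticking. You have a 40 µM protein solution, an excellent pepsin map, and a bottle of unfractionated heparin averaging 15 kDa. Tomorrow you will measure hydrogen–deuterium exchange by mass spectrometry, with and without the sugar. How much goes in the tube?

Those chains are long enough to hold several chemokines each, and that should catch your eye. Saturate as usual, or even mix one to one, and promiscuous electrostatic contacts, perhaps with aggregation, can make everything look protected while your peptides disappear. No occupancy calculation warns you of this.

So put the protein in excess, about five molecules per chain. Multiply micromolar protein by chain mass in kilodaltons, then divide by a thousand times the ratio. Here you get 0.12 mg/mL heparin. Make a two-to-one sample at 0.30 mg/mL and a sugar-free control too, and verify binding in your labeling buffer.

Label all three, including a point at thirty seconds or earlier, because protection may fade later. Keep the smallest dose that repeatedly protects a distinct region while preserving coverage and clean isotope envelopes. If everything is protected, go down. If nothing is, creep up.

The evidence for this ratio is thin, and laboratories disagree, so let your own pilot decide. Then look for a positive surface patch, and test it by mutation.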